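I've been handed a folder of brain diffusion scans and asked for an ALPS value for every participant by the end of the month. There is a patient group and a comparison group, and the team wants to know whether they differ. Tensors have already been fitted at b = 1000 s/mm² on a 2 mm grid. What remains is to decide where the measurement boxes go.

My numerator is left–right diffusivity, so any axons running that way will inflate it, perhaps unequally between groups. Picking good blue and green won't protect me, because colour reflects the majority direction and FA can look fine.

I need a second colour map, blacked out wherever the middle eigenvalue is more than 1.8 times the smallest. That number is only empirical. I'll check that it catches familiar crossings and leaves coherent tracts alone, then freeze it.

Blinded, I'll take the ventricle-body slice with the best band separation and fit 2 × 2 boxes into both bands on each side, avoiding black voxels and lesions. Then I'll compute (Dxx,proj + Dxx,assoc) / (Dyy,proj + Dzz,assoc).

I'll also hand over values from an independent pass on the plain map. If the group effect shrinks with masking, anatomy may have contributed. I must warn the team that shallow or sparse crossings slip through, that the mask itself favours lower values and may cost real signal, and that neither number establishes glymphatic function.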